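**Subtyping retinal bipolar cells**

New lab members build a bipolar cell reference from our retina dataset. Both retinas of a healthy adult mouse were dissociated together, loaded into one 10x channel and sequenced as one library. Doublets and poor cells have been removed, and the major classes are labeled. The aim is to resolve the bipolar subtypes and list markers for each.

The usual approach is to remove the standard nuisance genes and recluster. Its weakness appears when libraries are combined: genes such as Cmss1 and Cdk8 can be raised in every cell type of one library and create false divisions. Those projects need a search for shifts shared across cell types. This dataset comes from a single library, so no such shift can divide its cells, and the standard procedure is appropriate.

1. Subset the bipolar cells and select variable genes again, because those chosen for the whole retina mostly distinguish major classes.
2. Remove the lab's routine exclusions, including mitochondrial, ribosomal and dissociation genes, Gm42418 and Malat1, because these can track cell quality and handling. Leave the counts available for inspection.
3. Scale, run PCA and cluster at several resolutions, so that the labels do not depend on one setting.
4. Match clusters to established markers, such as Prkca for rod bipolar cells, to confirm that the divisions make biological sense.
5. Export the markers and record that they describe one animal, since variation between mice was not measured.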